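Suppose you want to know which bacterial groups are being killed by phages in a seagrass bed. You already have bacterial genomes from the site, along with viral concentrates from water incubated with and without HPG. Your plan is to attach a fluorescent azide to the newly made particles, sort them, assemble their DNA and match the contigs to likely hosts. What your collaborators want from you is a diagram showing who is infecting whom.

Give the click reaction six hours without oxygen, using only 0.1 micromolar AF647-picolyl-azide. Purge your solutions with argon, and include 0.5 millimolar copper sulfate, 2.5 millimolar THPTA, and 25 millimolar each of ascorbate and aminoguanidine. Leave everything sealed and dark at room temperature.

Why? Your diagram can only include phages the sorter detects, and the customary half hour may leave them too dim. Going slowly can lift signal and cut background while keeping DNA sequenceable. The best timing remains unsettled, so try both durations against matched no-HPG controls.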